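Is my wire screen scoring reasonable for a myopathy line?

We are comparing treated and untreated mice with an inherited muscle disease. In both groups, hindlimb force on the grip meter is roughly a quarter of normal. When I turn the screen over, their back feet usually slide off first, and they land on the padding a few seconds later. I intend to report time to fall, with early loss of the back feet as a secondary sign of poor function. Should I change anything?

Your plan fits these animals. Counting hindlimb releases against a mouse becomes misleading when strength is intact and coordination is the issue, since capable mice free their back feet while climbing and ataxic ones hold tight. Your force readings show marked weakness, and the feet sliding off lead promptly to a fall. That is ordinary grip failure. Time both events from inversion with treatment concealed, use the same cutoff throughout, and keep fall latency as the primary comparison. Shorter times mean worse performance.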